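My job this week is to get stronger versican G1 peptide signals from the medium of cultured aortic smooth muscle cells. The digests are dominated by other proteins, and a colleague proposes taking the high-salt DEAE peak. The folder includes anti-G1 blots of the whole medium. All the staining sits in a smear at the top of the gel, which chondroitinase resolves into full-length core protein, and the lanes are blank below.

I would worry about this step if proteases had freed much of the G1 from its glycosaminoglycan-bearing region, as happens in aneurysmal tissue. Those pieces elute early and take their signal with them. Here the blots put all detectable G1 on full-length molecules with chains attached, so it should stay bound while much of the other protein washes away.

I'll follow my colleague's suggestion: collect the high-salt peak, desalt, deglycosylate, digest with trypsin and measure the G1 peptides. I expect them to be stronger at the same peptide load.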